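## An unmoved peak can hide extension

When you follow enzymatic synthesis of a galactose/glycerol-phosphate polymer by anion-exchange HPLC, each repeat adds a phosphate, so you expect a ladder of later peaks. Reading an unmoved peak as no extension is unsafe. Short tagged acceptors can gain at least five complete repeats with little change in retention. Poly(glycerol-phosphate) acceptors carrying a short stretch of these repeats even elute earlier than the starting material.

## What to do

Score short extensions by high-percentage PAGE, which clearly reveals extension that HPLC obscures.

1. As a starting point for loading, mix 10 µl of sample with 10 µl of 2 M sucrose.
2. Run the reaction on a 25% gel beside unreacted acceptor and a no-acceptor reaction. The latter is needed because untagged polymer made from scratch also stains.
3. Stain with Alcian blue/silver and look for products that depend on the acceptor.

Read the gel as evidence of extension rather than a repeat count, since its resolution at one to five repeats is not established.

Anion exchange remains a workable way to follow single transfers, which give visible shifts. It also separates intermediate to long polymers, which elute later with increasing length, although the length at which this begins is not defined.

## Why it happens

Adding neutral galactose moves a short acceptor earlier, and adding glycerol-phosphate moves it later. Over a complete repeat, the two shifts roughly cancel. Why galactose weakens retention, and why the cancellation fades on longer chains, is unknown. PAGE separates by size and charge, so it works whatever the underlying column interaction.

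## Checking a different system

If the peak does not move, run the same reaction on PAGE as above, and score by PAGE if it shows acceptor-dependent extension. If it shows none, try each donor alone and look for an HPLC shift before concluding that the enzyme is inactive.

## Where it applies

Near co-elution occurs with the Actinobacillus pleuropneumoniae serotype 7 repeat, built by Cps7D on UV- or BODIPY-tagged acceptors and run on CarboPac PA100 with NaCl gradients at pH 8. Glycerol-phosphate homopolymers behave as expected, eluting later as they grow. Other columns, eluents, pH values, neutral/charged repeats and untagged short acceptors are untested, so treat an unmoved peak there as inconclusive.

By default, score short galactose/glycerol-phosphate extensions by PAGE with a no-acceptor control, and keep anion exchange for single transfers and longer polymers.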